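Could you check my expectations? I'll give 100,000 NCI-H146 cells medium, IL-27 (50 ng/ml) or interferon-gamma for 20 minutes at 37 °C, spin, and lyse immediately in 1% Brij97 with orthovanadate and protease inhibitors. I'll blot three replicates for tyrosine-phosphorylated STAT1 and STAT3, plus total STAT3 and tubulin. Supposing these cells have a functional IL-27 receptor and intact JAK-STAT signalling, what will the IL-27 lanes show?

Short cytokine stimulation followed by mild lysis is routine for lymphocytes, and it relies on cells that are readily exposed to ligand and release their STATs into the extract. NCI-H146 cells grow as floating aggregates, which could slow access, but 20 minutes at 50 ng/ml should be ample for gently dispersed clusters.

Brij97 leaves nuclei largely intact, so some activated STAT could be lost with the pellet. Nearly all of it would have to be retained there to hide the response, which is unlikely because STATs keep shuttling and a substantial phosphorylated pool remains extractable. Orthovanadate protects the phosphotyrosines, and 100,000 cells should give roughly several micrograms of protein, enough if you load most of it.

Since the IL-27 receptor signals through WSX-1 and gp130, you should see clear induction of both phospho-STAT1 (Tyr701, about 91 and 84 kDa) and phospho-STAT3 (Tyr705, about 86 kDa) relative to medium, with total STAT3 and tubulin essentially unchanged. Interferon-gamma should give mainly phospho-STAT1, with little or weaker phospho-STAT3. Any basal STAT3 phosphorylation will make its fold increase look smaller.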